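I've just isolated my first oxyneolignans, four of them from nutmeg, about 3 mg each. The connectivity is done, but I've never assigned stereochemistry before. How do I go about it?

Establish the relative configuration by NMR, then the absolute configuration by electronic circular dichroism (ECD). Your 3 mg is enough, and both methods let you recover it. Assuming these are the usual nutmeg 8-O-4′ compounds, work in this order.

- Measure the H-7 to H-8 coupling in dry, acid-free CDCl3. With a 7-hydroxyl, about 3 to 4 Hz indicates erythro and 7 to 9 Hz threo. Avoid DMSO and methanol, which disrupt the hydrogen bond behind this rule.
- Check the carbon shifts. A C-9 methyl typically appears near 13 ppm in erythro isomers and 17 ppm in threo.
- Run chiral HPLC, because these compounds often occur as racemic or unequal enantiomer mixtures. Start with an amylose or cellulose column and 80:20 hexane and isopropanol, and separate any pairs.
- Record the optical rotation, then ECD in methanol from 200 to 400 nm, starting around 0.2 mg/mL in a 1 mm cell. The band near 240 nm is commonly used to assign C-8, but substitution affects it, so compare with close analogues of secure configuration and ideally a TDDFT calculation.

If C-7 is a methylene, skip the first two steps. If it is acetylated or etherified, the coupling rule is less reliable, so use matching literature compounds. For an ambiguous ECD result, Mosher esters of a free 7-hydroxyl provide an independent check, consuming about 0.5 mg each.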